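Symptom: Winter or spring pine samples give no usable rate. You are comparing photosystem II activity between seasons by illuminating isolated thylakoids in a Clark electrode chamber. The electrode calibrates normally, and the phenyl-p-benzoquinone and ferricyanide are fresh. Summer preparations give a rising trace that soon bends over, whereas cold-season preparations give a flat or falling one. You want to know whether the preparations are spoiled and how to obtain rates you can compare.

Remove the dissolved oxygen with nitrogen and try again before discarding anything. Bubble the buffer and acceptors in the closed chamber down to zero. Add the thylakoids with the lamp off, and continue bubbling until the signal regains zero, usually in 8–10 seconds. Shut off the gas, seal with no trapped bubbles, and illuminate at once for 60 seconds. Use the early linear rise as a net rate, and rerun the summer samples in the same way.

The likely cause is light-driven oxygen consumption by the thylakoids themselves. In air it cuts the summer rise short, and after cold acclimation it can outrun production entirely. Fresh acceptors will not stop it, and it is absent from the dark baseline.

If a purged aliquot rises while its partner in air stays flat or falls, oxygen was interfering and the preparation is active. You can see the uptake directly by illuminating in air without acceptors. A trace that still falls with 25 µM DCMU does not imply a faulty electrode, because DCMU stops water oxidation while uptake continues.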